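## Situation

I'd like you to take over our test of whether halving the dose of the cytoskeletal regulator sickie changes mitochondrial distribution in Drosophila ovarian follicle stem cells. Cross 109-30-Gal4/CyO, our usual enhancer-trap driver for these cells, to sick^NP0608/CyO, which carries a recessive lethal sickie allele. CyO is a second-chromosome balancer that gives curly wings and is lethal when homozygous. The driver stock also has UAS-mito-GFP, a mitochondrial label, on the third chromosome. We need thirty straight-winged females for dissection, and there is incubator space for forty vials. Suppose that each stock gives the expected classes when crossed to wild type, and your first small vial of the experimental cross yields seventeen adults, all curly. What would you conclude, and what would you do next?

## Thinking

Let's see first whether seventeen curly flies could be bad luck. CyO homozygotes die, so a third of the survivors should have straight wings. The chance of seeing none is two thirds to the seventeenth power, about one in a thousand. Filling forty vials on that hope looks poor. Misscoring, or a dominant viability problem on either chromosome, doesn't fit the normal outcrosses. The straight class might emerge late, which this vial will show as it finishes, but otherwise the combination is dying.

What does that class have besides one mutant copy of sickie? It has Gal4 driving mito-GFP, but so did the driver's outcross progeny. As I know the nomenclature, NP lines are themselves Gal4 insertions, so extra Gal4 or broader reporter expression could matter, although this label is usually well tolerated. It also has whatever the driver insertion disrupts. An enhancer trap sits in or near a gene, and this one is kept over CyO, which is consistent with its chromosome being recessive lethal. If 109-30 sits in sickie, our intended heterozygotes actually have both copies damaged. Each stock would behave perfectly against wild type and fail in exactly this cross.

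I'm fairly confident that the chromosomes fail to complement, and a driver insertion affecting sickie is my leading explanation. A shared background lethal remains possible, so it isn't established. Either way, scaling up could hurt us even if it yielded thirty females, since rare escapers could be severe mutants that we mistook for half-dose animals. Our driver-only controls might already be the half-dose animals.

I would use a few vials to cross each stock to an independently made, molecularly defined sickie deficiency, scoring about a hundred adults per cross. If the driver also dies over that deficiency, its lesion lies in the sickie region and extra Gal4 is not the explanation. Meanwhile, I'd drop the present cross and rebuild the comparison with a follicle driver on another chromosome, using siblings with and without a sickie loss-of-function allele that carries no Gal4.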